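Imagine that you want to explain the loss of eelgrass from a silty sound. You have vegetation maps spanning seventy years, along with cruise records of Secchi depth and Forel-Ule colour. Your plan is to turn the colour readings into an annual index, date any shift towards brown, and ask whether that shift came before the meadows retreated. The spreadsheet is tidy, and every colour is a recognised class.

A quick analysis could blame the eelgrass loss on the year somebody bought more glass tubes. You see, Forel's tubes cover classes 1 to 11, and Ule's cover 12 to 21. With Forel's alone, class 16 water reads at least five classes too low. Add Ule's, and your index jumps. A changepoint test may date that jump, but cannot tell you its cause.

So pull out the murky samples, taking a Secchi depth of two metres or less as a rough guide. For each year, multiply their number by the share of similar samples reaching 12 in full-scale years. Do you expect plenty and find next to none? Then treat that year as capped, even if nobody recorded a purchase. Check it at matched station, season and transparency, where a ceiling that lifts everywhere together implicates the kit.

Set aside the entire capped period, and begin your index when Ule classes turn up consistently. If the meadows had already retreated by then, colour cannot tell you which came first, and you should turn to Secchi depth.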